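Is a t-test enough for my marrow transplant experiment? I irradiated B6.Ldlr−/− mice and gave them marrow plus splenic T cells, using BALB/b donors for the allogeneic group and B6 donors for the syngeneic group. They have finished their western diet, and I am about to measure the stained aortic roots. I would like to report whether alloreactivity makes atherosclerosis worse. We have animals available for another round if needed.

A quick test of those groups could make a harmful response look protective. Your donors supply the macrophages that form plaque, and BALB strains resist atherosclerosis while B6 is susceptible. That difference can apparently outweigh alloreactivity, so BALB/b grafts can leave smaller lesions even as their T cells enlarge them. No statistical test can untangle this from your two groups.

Use the next round to compare BALB/b marrow plus T cells with BALB/b marrow by itself. The latter causes little graft-versus-host disease and holds donor genetics fixed. Run B6 marrow with and without T cells at the same time, purely to find out whether the effect takes a mismatch.

Aim for mild disease with 9 Gy, five million marrow cells and five million T cells in the groups receiving them. Let the gut recover until day ten, then feed western diet for eight weeks. Roughly fifteen animals per group is a reasonable start, but refine that from your variability and make sure weight and survival stay comparable.

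Measure the whole aorta as well as the root. Look at aortic T cells, since mice can appear well despite a response. Get cholesterol and lipoprotein fractions too, because higher total and VLDL cholesterol could explain extra plaque without a direct attack on the vessel.

For each donor, take mean plaque with T cells minus mean plaque without. Expect a positive value for BALB/b and about zero for B6. Test whether they differ using the interaction in a two-way ANOVA. If you later deplete CD8 cells, include isotype controls and marrow-only recipients, as some benefit may be unrelated to alloreactivity.

Report this as the effect of adding alloreactive T cells on early lesions. It does not measure irradiation's effect or show which transplant is worse overall. Results elsewhere are mixed, so check your own donor effect by comparing the marrow-only groups.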